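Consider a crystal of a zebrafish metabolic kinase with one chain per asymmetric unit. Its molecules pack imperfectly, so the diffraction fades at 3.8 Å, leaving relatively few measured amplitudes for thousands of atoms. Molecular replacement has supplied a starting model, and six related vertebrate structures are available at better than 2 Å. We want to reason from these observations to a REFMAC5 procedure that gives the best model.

A hasty refinement would add riding hydrogens, fix a small X-ray weight and switch on every restraint together, probably ending with a needlessly high R free.

Disorder erases fine detail, so many models fit the surviving amplitudes. Refinement therefore minimises a weighted X-ray term plus restraints. Hydrogens add steric information without parameters, which suggests they should help. Here that argument fails: expect them to raise R free by about half a percentage point. Set MAKE HYDROGEN NO. This is an unexplained observation from single-chain work in REFMAC5 5.8.0107, so check paired runs for other versions or if clashes matter. The best weight cannot be deduced from resolution either, so leave it automatic.

The missing detail must come from related structures.

1. Keep homologues with at least 75% coverage and identity, preferably above 85% identity. Rank them by global plus local r.m.s.d. to the model, lowest first.
2. Pull the model towards them with ProSMART restraints for 40 cycles, without jelly-body restraints. Use EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
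3. Because homologues differ from the truth, release those restraints. Refine the output for 20 cycles with jelly-body sigma 0.01, which steadies movement towards the data.
4. Because the right conformation is unknown, repeat with the closest one, two and three homologues, the most different one, two and three, and all six. Also try backbone hydrogen-bond restraints, and jelly-body restraints alone.
5. Balance fit against geometry by minimising Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the R free range divided by the percentile range, or zero if percentiles are identical.

R free should drop roughly 2–3 points, less for a polished model, and selection makes it slightly optimistic. Confirm better Ramachandran statistics and rebuild from difference maps. If progress stalls, redo molecular replacement with other conformations.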